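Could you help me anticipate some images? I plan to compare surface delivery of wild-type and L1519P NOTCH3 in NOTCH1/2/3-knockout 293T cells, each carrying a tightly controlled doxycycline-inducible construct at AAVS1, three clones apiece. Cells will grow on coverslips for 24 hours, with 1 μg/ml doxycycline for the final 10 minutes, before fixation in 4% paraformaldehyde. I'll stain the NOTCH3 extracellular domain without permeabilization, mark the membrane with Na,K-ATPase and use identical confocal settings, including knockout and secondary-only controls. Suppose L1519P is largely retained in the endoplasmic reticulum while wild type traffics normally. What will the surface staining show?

I picture one of these cells. For almost 24 hours it has no endogenous NOTCH3 and a nearly silent transgene. Doxycycline arrives, enters and activates the promoter over the first few minutes. Transcribing roughly 7 kb of coding sequence takes a few more, followed by processing and export. Translating about 2,300 residues needs roughly another seven minutes. At minute ten, fixative stops everything, with few if any receptors completed.

A wild-type receptor would still have to fold 34 EGF repeats, be glycosylated, leave the ER, undergo furin cleavage in the Golgi and reach the surface. That takes roughly an hour or more, and a stainable pool takes several hours. Leaky expression could supply some beforehand, but tight control makes that unlikely to be enough.

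I also wonder whether low mutant abundance could masquerade as retention. After proper induction it could, if the misfolded protein is degraded, but here both lines lack protein, so the trafficking difference never gets to show.

I therefore expect essentially no specific surface NOTCH3 in either wild type or L1519P, with both resembling the knockout control. I'd induce for about 24 hours, confirming the timing with a short time course, and measure total NOTCH3 in permeabilized coverslips with an ER marker. If the Na,K-ATPase antibody binds a cytoplasmic epitope, I'd apply it after surface staining and permeabilization. Then wild type should outline the cells, while L1519P should show a weak surface signal and clear ER staining.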